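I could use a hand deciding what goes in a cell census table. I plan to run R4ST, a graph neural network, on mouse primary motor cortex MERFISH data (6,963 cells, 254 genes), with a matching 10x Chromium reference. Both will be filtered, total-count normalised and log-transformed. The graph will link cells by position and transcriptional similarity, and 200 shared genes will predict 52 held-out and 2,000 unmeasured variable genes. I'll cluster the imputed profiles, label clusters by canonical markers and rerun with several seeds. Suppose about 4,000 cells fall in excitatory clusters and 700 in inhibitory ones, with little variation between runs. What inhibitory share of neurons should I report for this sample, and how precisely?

Let's start with the denominator. We have 4,000 plus 700, or 4,700 neurons, so the inhibitory share is 14.9%.

Could imputation have distorted that? Interneurons sit among excitatory cells, so borrowing from neighbours or a mismatched reference could blur them, and every seed could repeat the error. We would need a net 47 cells to switch class to move the share one point, and about 140, a fifth of the inhibitory count, to move it three. But these classes differ strongly across many genes, we are supplying 200 measured ones, and the graph also uses transcriptional similarity. Blurring could well affect related subtypes, but is unlikely to move that many cells across this broad divide. Measured markers such as Gad1 and Slc17a7, if on the panel, offer an easy confirmation.

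For precision, we shouldn't use the seed spread, which only shows computational stability. A rough binomial calculation gives a 95% margin of one percentage point, before segmentation errors or uneven layer coverage, so decimals aren't justified.

We should report about 15% of neurons as inhibitory (roughly 700 of 4,700), rounded to the whole percent, noting that this describes this sample and uses marker-labelled clusters of imputed profiles.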